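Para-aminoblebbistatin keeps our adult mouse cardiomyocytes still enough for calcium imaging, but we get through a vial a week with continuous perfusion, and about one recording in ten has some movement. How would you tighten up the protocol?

I'd cut the volume perfused first, since nine still recordings in ten is already good.

1. Preincubate for 10 to 15 minutes at your current concentration, because early movement usually means incomplete equilibration.
2. Use a small chamber and short tubing at about 0.5 mL/min, stopping flow between coverslips. For short recordings, try a static HEPES-buffered bath, exchanged between cells.
3. Freeze single-use DMSO aliquots and dilute daily into warm buffer, including any test solutions.
4. Plate on laminin and choose rod-shaped cells without spontaneous waves.

Replay the bad recordings to see what remains. Shortening with each transient calls for longer incubation or a higher dose, say 25 µM if you're below that. Whole-cell drift points to poor attachment or pulsing flow, and image registration can often rescue those files.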